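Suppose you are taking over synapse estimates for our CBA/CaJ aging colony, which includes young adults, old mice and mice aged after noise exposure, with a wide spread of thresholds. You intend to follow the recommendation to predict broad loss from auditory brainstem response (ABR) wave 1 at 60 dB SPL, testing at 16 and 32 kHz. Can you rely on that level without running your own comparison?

Yes, for predicting broad loss in these animals. A claim that the measure is more specific to synapses needs its own check.

1. Confirm that the loss is broad. Soon after noise exposure, focal loss is poorly predicted by models calibrated without focal cases. Lowering the level does not help, so keep 80 dB for those ears.

2. Present 5 ms tone pips at 60 dB SPL, average 512 artifact-free trials and measure wave 1 amplitude. The customary 80 dB response tracks broad loss but predicts counts less accurately.

3. Convert amplitudes with a calibration against histological counts. Allow for an error of about two synapses per inner hair cell, roughly half a synapse less than at 80 dB.

4. Include 60 dB whenever you benchmark an envelope following response (EFR). An EFR with 1000 Hz rectangular modulation at 70 dB SPL beats the 80 dB ABR but roughly ties with the 60 dB ABR. Combining the tied measures gives a slight further gain.

5. Before claiming specificity, compare cross-validated errors at 60, 70 and 80 dB in counted ears, then repeat with age and ABR threshold as covariates. If 60 dB wins twice, it carries synapse information beyond those factors. A win only before adjustment leaves the matter open, because adjusting for age also removes real variation in counts. If it never wins, return to your usual level.

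6. Run that comparison first for any project using a single age group, lower frequencies or another strain, since the advantage may not extend there. Do not assume it for humans either.

For routine estimates across the present colony, go ahead at 60 dB SPL.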